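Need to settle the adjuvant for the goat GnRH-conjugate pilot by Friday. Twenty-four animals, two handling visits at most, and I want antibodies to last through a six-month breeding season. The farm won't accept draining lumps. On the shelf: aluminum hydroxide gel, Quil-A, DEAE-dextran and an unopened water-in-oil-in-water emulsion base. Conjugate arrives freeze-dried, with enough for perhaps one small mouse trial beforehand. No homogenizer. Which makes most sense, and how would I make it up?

I'd use the water-in-oil-in-water base. It needs only stirring and offers your best chance of six months from two doses, though small lumps are possible. Alum alone is likely too weak, and responses with Quil-A or DEAE-dextran tend to fade sooner.

Check the supplier's instructions, but for an ISA 201 or 206 type base:

- Dissolve the conjugate in sterile PBS at about 1 mg/mL, giving roughly 0.5 mg per 1 mL dose.
- Warm equal weights of solution and base to 31°C.
- Add the solution to the base aseptically, stirring at about 350 rpm for 5 to 10 minutes.
- Rest it for an hour at 20°C, then refrigerate without freezing. Next day, it should be uniform and disperse milkily in water.

Practice with buffer first, and make a fresh batch for each visit. Inject subcutaneously through clean, dry skin with a new needle per goat. Space doses four to six weeks apart, finishing two to three weeks before the season.

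Mice can confirm immunogenicity, but won't predict duration or lumps in goats. If time allows, start three goats three weeks early and have the farm watch the sites. If those soften or drain, or even one draining lump would end the pilot, use aluminum hydroxide (2 mg aluminum) plus 0.5 mg Quil-A per dose and accept possibly shorter cover.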